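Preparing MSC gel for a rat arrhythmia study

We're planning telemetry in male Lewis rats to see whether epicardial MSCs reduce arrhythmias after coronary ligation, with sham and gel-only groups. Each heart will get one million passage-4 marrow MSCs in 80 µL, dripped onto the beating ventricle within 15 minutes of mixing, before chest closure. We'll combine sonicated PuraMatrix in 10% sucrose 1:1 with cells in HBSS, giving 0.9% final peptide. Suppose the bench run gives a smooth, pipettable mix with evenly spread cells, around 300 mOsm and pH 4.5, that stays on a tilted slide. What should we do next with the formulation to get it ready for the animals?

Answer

The number that invites tinkering is pH 4.5, so consider what correcting it would do. PuraMatrix stays workable because acid leaves its fibres positively charged and mutually repellent. HBSS has already screened some of that charge, which helps explain why your mix holds on a slide. Adding base or strong buffer would push assembly further in the tube, and you could end up pipetting broken lumps that slip off a beating ventricle. On the heart, tissue fluid should finish the setting where you want it.

Could the acid itself provoke arrhythmias? Brief surface irritation is possible, but 80 µL of weakly buffered material is a small load against perfused tissue, and your gel-only group receives it too. I wouldn't expect it to dominate telemetry after coronary ligation. Tonicity also looks settled at 300 mOsm, and the even cell distribution argues against altering the sucrose or peptide to prevent sedimentation.

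What your bench observations cannot tell you is whether the MSCs tolerate the wait. HBSS has little buffering capacity, so they will remain acidic until delivery, and dead cells look just as evenly spread as living ones. Many may well survive a short exposure, but fifteen minutes followed by pipetting carries a real risk of injury. That matters here because a mostly dead dose could look like an ineffective therapy, and neither control group would reveal why.

I would keep the recipe as it is and run one survival test under theatre conditions. Dispense 80 µL portions through the surgical tip immediately after mixing and at fifteen minutes, cover them gently with culture medium, and compare live/dead staining the next day against cells held in HBSS alone. If survival holds up, go to the animals. If it falls with waiting, mix each dose once the ligature is tied and apply it at once. I'm fairly confident that this will serve you better than neutralising beforehand, though less sure that you will have the whole fifteen minutes.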